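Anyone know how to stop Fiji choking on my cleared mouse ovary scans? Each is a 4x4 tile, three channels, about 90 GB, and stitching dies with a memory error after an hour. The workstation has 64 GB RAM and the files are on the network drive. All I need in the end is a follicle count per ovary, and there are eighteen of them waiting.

Downsample the tiles before stitching. Fiji is probably trying to hold all 90 GB in memory, and follicle counting rarely needs that much data.

1. Copy one ovary to a local SSD with a few hundred GB free, since the network slows every read.
2. Give Fiji about 50 GB under Memory & Threads and restart it.
3. Import into BigStitcher with virtual loading and resave as multiresolution HDF5 or N5.
4. Calculate the alignment on one channel, downsampled about fourfold in XY.
5. Fuse only the oocyte marker channel as 16-bit, using cached fusion or writing directly to disk. One channel reduced twofold in X and Y is about 7.5 GB.
6. Count with Labkit and 3D object counting, or Imaris Spots if you have it.

Primordial oocytes are only about 15 µm across, so keep voxels around 2 µm in XY and no more than about 5 µm in Z. Check a few regions against manual counts at full resolution, then record a macro and batch the other seventeen overnight.

If fusion still fails, count each tile separately and use the aligned coordinates to remove duplicates in the overlaps. For growing follicles alone, you can downsample much further and use ordinary Grid/Collection stitching.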